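What does a positive test actually promise? Put Pseudomonas bacteria on milk agar, and a clear ring tells you that they secrete a protein-cutting enzyme. But living on that protein takes a second enzyme, and mutants that must borrow it from neighbours still make handsome rings.

Or look inside a fruit fly's testis, where cones of actin sweep along bundled sperm to package each one separately. A mutant's cones can make the journey in good order while leaving many sperm unwrapped. Both observations are accurate, and both cover just part of the job.

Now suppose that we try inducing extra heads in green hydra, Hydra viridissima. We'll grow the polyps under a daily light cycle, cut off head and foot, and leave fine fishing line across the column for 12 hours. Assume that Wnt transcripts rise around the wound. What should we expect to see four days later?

You're being asked to forecast an ending from a beginning, and such forecasts run optimistic, because they ignore every remaining chance to fail. The transcripts are our ring or our travelling cones. Promise heads on that basis, and you may be looking at healed skin.

We can't know for green hydra without trying, but its relative gives us grounds for doubt. In Hydra vulgaris, Basel and 105 form ectopic heads and AEP doesn't, although all three turn up Wnt genes. Even a responsive strain is held back by a regenerating oral end, so after 12 hours of lengthwise threading, you must cut off the oral half to get aboral heads.

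So run your green polyps beside identically treated Basel, add impaled intact animals as negative controls, and count ectopic tentacles on day four. If Basel alone responds, suspect the animals' background before your technique.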